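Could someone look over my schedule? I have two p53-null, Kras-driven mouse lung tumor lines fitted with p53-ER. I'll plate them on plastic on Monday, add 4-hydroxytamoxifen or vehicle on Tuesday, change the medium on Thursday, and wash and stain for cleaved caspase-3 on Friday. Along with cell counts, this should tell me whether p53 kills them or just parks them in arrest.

Every death measurement you have comes from washed plastic at 72 hours. That is where apoptosis goes undetected in these lines, although it shows in Matrigel and growth slows in both. Add embedded cultures on Monday.

Save the floaters on Thursday and Friday too, since it's still unclear whether gel promotes death or just catches dying cells. Labs don't all see the same thing, so compare your own caspase increase over vehicle in gels and on plastic, with and without floaters. Hold off on "just arrest" until you've scored both formats.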